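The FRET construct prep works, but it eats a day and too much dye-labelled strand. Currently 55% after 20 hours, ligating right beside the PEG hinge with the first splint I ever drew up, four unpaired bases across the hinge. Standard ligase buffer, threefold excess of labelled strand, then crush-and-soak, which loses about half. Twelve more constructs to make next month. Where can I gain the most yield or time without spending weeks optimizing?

I'd spend one day screening splints and change the recovery step at the same time. Taking ligation to 80% and recovery to 75% would roughly double your yield.

Your four unpaired bases may be slowing ligation, especially if they're adenines, which stack stiffly and can hold the junction beyond the hinge's reach. Thymidines can loop out. Two bases match one hexaethylene glycol unit, so try splints with one, two and three Ts alongside your current one, shifting longer for a longer hinge. The best length can vary with the junction.

Run 10 µL reactions at about 1 µM with fresh buffer, sampling at 1, 4 and 20 hours. Include your best guess with 5% PEG 8000 and fivefold more ligase. Also try 30 µM ATP with ligase in slight molar excess, since standard buffer can strand the adenylated intermediate. If the twelve constructs aren't ordered yet, moving the nick eight to ten paired bases from the hinge is the better fix, and could bring ligation down to an hour or two.

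Cut the labelled strand to 1.2 equivalents, with splint at 1.1, since threefold excess does little once the junction is assembled. If the unlabelled partner is cheap, put that in excess instead.

For recovery, crush the slice finely, freeze and thaw it, and elute twice in 0.3 M sodium acetate with 1 mM EDTA, shaking in the dark. Precipitate with glycogen and three volumes of ethanol. Electroelution is worth trying for long constructs, while denaturing HPLC suits a dozen preps if you already have a method.

Confirm the winning conditions on one construct, then run the rest in parallel.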